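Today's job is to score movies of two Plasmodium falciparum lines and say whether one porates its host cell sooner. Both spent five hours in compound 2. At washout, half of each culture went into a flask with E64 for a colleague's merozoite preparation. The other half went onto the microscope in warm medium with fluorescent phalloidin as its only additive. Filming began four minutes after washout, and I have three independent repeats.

I will time phalloidin entry from washout in each cell and compare the lines directly across repeats. I would hesitate if the filmed cells had been in E64, which can roughly double the time to vacuole rupture and poration and may blur differences between lines. Labs disagree about that effect, so anyone filming in E64 should check it against an untreated arm. Here, though, the drug went only into my colleague's flasks. The imaged cells never met it, so their times stand as measured and the ordinary comparison can go ahead.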